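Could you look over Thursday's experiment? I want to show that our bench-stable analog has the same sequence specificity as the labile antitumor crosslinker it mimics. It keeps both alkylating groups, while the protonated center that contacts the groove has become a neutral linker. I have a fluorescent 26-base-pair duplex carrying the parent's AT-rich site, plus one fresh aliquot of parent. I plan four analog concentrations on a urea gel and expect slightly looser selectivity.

Add GC-containing duplexes first, because the preference could flip outright. That center plausibly anchors the parent at AT sites while barring GC sites. Without it, your analog might scarcely touch your duplex despite having both alkylating groups.

Run both compounds on matched single and double GC variants at one pH. Stay below saturation on each compound's best substrate, calculate crosslinked over total signal, and compare their rank orders. Claim equivalence only if the orders and mapped bases agree, including at sites the parent refuses. Flipping is thinly documented, so treat it as a possibility to test.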